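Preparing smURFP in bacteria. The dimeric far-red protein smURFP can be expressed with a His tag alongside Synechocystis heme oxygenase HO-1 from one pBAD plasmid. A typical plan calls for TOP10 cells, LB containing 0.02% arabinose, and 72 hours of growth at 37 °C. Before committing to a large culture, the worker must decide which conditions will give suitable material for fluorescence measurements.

Protein yield alone is a poor guide, because the share of chains bearing the biliverdin chromophore depends on induction. It can be near 20% at 0.02% arabinose and near 90% at 0.002%. These values are provisional and may not extend to other strains, promoters or growth conditions. Rapid synthesis might outpace the pigment supply, or it might produce protein that attaches pigment poorly. Weaker induction helps in either case.

Purify a small culture at each concentration and compare A642/A280, an index of relative loading, along with yield, which should be expected to drop. Use intact-protein LC-MS if an absolute fraction is required.

Weakly induced protein can then be brought close to saturation. Shake it at 40 µM with 400 µM biliverdin in PBS containing 10% fetal bovine serum at 37 °C for 24 hours, and remove unbound pigment by a second nickel purification.

Retain the customary induction when its loading suffices. Otherwise, choose the lower dose if it improves the ratio at a tolerable yield, and reserve the incubation for work requiring almost every site to be occupied.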